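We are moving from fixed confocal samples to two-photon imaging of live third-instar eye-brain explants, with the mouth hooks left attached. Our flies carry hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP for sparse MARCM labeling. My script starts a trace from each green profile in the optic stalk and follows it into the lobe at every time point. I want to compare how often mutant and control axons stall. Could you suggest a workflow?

Start your traces from green cell bodies in the eye disc. Starting in the stalk will pick up Bolwig's nerve, which should be fluorescent despite Tub-Gal80 whichever microscope you use. It has already reached its target, so your script could report one deep, stalled axon per hemisphere even without clones.

1. Record unshocked explants of the complete genotype to learn the nerve's appearance. Evidence for its labeling is sparse, so this also tests the expectation under your conditions.
2. Begin each movie with a volume covering disc, stalk and lobe. Annotate the nerve from the mouth-hook region to the larval optic neuropil, and exclude it at every time point. If it is invisible, check for damage, insufficient depth or an absent driver or reporter.
3. Keep only traces continuous with a labeled disc cell, and check that none jump onto the nerve.
4. Use identical settings for mutants and controls.

Validate the script on explants with no green disc cells. It should return zero axons even though one bundle remains visible.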